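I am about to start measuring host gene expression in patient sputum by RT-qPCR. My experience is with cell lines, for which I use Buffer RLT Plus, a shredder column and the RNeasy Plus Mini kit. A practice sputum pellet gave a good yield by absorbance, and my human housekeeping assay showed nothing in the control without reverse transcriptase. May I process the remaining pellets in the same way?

Accepting that yield could overstate how much RNA you have, because part of it may be bacterial DNA, which your human control cannot detect. Sputum bacteria probably stay intact through lysis and shredding, so the gDNA eliminator misses their DNA. You would then underload reverse transcription. DNase is a poor remedy, since brief digestion leaves DNA behind and prolonged or repeated digestion damages RNA.

Open the bacteria first. Suspend about one million sputum cells in 350–600 µL of Buffer RLT Plus, allowing for what the beads retain. **Vortex for 5 minutes with a mixture of 0.5 and 1.0 mm ceramic beads.** Spin for 1 minute at 12,000 × g, apply the supernatant to the eliminator, and finish purifying the flow-through without DNase. You need both the beads and that column.

Support for this comes only from limited work in stable COPD, so try split samples with and without beads. After checking your polymerase without template, run universal bacterial PCR on RNA that has not been reverse transcribed. Proceed if the bead-treated portions give no band.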